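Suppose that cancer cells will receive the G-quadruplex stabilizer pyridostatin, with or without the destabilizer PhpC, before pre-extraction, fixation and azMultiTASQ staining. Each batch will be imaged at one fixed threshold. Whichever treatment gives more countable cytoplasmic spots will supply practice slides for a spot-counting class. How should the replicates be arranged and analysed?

Subjective scoring is the familiar concern, but both treatments share a threshold. More interesting is that only one arm contains an antagonist. If an antagonist generates signal itself, a direct comparison mixes that contribution with its blocking action, which misleads anyone trying to measure the block. In this protocol PhpC alone can raise cytoplasmic counts about 4.5-fold, for unknown reasons, so a claim of destabilization requires a smaller ligand-induced rise over a PhpC-only baseline.

The class, however, needs only spots. Any that PhpC adds are a legitimate part of the total, and cannot make the choice wrong.

Run the two treatments side by side in several independent cultures. Take the mean count per cell for each, and analyse the paired log ratios, with the culture as the replicate. Choose the higher-yielding treatment directly, without a PhpC-only arm.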